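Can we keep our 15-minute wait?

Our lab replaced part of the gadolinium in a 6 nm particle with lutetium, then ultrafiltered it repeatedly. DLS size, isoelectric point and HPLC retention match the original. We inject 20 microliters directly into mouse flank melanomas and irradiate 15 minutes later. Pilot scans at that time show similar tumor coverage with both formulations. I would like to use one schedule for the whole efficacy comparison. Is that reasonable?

The usual approach is to carry over the original interval when bench characterization agrees, and its weakness is that those tests cannot establish equal blood clearance. That matters for intravenous particles near the 6–8 nm renal filtration threshold. Processing may shift their size by an amount DLS misses, leaving them circulating when the beam comes on. For that route, you would check size by Taylor dispersion and collect a new time course, looking for cleared blood with plenty of metal remaining in the tumor.

You, however, inject straight into the melanoma. The needle establishes the contrast between tumor and healthy tissue, so your 15 minutes is not a wait for the kidneys to remove a systemic dose. What counts is local distribution, and your scans already show comparable coverage at the relevant moment.

Go ahead with 15 minutes for both. Keep injection volume, rate and needle placement consistent, randomize the mice, and include vehicle-injected controls with and without radiation. Record the actual delays and compare tumor growth as you normally would.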